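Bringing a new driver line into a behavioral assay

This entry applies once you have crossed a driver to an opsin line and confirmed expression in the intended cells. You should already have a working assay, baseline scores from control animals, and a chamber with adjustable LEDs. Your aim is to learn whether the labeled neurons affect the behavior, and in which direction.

1. Begin with four intensities: 1, 5, 20 and 100 percent. Testing only the maximum is tempting, but strong light can lose a phenotype that weak light reveals, or invert an activation effect.
2. Pair every intensity with genetic controls, because animals also respond to illumination itself.
3. Fix the pulse pattern, light only the relevant event, and measure irradiance where the animals stand. Dial settings do not carry over between different diffusers.
4. Score movement, since animals that cannot walk cannot express a choice.
5. Subtract the control mean from the experimental mean at each intensity, giving corrected confidence intervals. Test the genotype-by-dose interaction, as one significant result does not demonstrate dose dependence.
6. Confirm effects with a fresh cross, and widen the range if they lie at its edge, because the useful window may extend further.
7. Record all outcomes. Even a very tight null at full brightness leaves the question open until the lower settings are done.
8. Start again for each driver and opsin. Little is known about how often effects are lost, and some neurons need bright light, so the lab has no default dose.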